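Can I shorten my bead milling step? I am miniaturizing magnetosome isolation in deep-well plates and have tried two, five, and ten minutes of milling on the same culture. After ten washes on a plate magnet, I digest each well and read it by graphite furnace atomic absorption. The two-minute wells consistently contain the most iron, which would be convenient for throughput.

Count the survivors first. Intact bacteria cling to your magnet wash after wash, and only around 25–45% of their iron may be magnetite, so insufficient milling can boost your signal.

For each duration, divide DNA-stained cell counts after milling by those before, using a permeant dye. Call this u. Assuming cells are recovered no better than particles and at least a quarter of their iron is magnetite, the worst-case inflation is 1 + 4u/(1 − u), or about 1.44 when a tenth survive. That bound is theoretical, so inspect the washed material for cells and trust only advantages exceeding it.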